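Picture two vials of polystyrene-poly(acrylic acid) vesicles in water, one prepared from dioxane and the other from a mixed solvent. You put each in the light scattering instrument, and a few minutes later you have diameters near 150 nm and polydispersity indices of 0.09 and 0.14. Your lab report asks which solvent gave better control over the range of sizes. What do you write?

You write that you cannot tell yet. The instrument infers that index from a slight bend in a decay dominated by the brightest particles. Clumps inflate it and little spheres hide, so even your 0.09 vial could be broad, and broader than its neighbor. Taking a square root repairs nothing.

To answer, check the shapes in both vials by transmission electron microscopy. Then record small-angle X-ray scattering, whose fringes wash out as radii vary. Fit a vesicle model, divide the radius standard deviation by the mean, and let that ratio decide.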